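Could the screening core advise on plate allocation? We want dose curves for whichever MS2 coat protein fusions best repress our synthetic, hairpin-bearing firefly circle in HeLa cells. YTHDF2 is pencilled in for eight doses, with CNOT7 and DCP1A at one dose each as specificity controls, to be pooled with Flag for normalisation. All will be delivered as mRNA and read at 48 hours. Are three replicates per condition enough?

Before counting replicates, look at how the conditions got their roles. Two proteins have been cast as inert, apparently because the target lacks what their pathways remove. Tethering doesn't respect that distinction. A protein can shut down an RNA that offers it no substrate, probably because other machinery comes along with it.

Your supposed controls, a deadenylase and a decapping cofactor, are likely to be the strongest repressors on the plate. Pooling them with Flag would drag the baseline down so far that YTHDF2 could resemble an activator. No amount of replication would repair that, and the dose curve would be spent on the weaker candidate.

Tethered CNOT7 and DCP1A can each take away over 90% of a synthetic circle's output. YTHDF2 takes about 40% from plasmid-derived circles, so its performance in your format is less certain. Inactive CNOT7 can't serve as a replacement control, because it represses too.

Assign wells by measured activity. Normalise to Flag alone, and run a triplicate pilot of all three effectors, using 75 ng of effector, 12.5 ng of target and 12.5 ng of hairpin-free Renilla circle per well of a 96-well plate. Set final replication from that scatter, and reserve the downward titrations for CNOT7 and DCP1A, provided the pilot confirms them.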